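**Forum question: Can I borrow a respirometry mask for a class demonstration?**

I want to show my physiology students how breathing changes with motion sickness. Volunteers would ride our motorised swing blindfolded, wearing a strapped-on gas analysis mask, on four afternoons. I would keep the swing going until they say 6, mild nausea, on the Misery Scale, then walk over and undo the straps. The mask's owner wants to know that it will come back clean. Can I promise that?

**Best answer**

You can't, and vomiting inside a mask risks choking. Mild nausea can become vomiting in seconds, even in someone who seemed stable. Over several strongly provocative rides, allow for roughly one volunteer in four retching or being sick.

Skip the mask and use a chest belt. Stop before nausea, at the first score of 4 or more, and have students report changes instantly. That cutoff is untested, so keep bowls handy and warn volunteers. The rate on your swing is uncertain too, so log what happens after each stop.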